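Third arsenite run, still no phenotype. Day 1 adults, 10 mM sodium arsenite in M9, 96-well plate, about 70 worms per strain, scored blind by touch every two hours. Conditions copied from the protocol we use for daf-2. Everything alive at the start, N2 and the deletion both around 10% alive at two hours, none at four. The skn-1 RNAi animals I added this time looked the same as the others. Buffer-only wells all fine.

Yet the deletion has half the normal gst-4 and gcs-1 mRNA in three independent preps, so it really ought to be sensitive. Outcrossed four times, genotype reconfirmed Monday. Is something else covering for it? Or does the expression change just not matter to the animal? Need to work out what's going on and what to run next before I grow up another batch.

Your assay is most likely killing too fast to show sensitivity. N2 is already 90% dead at the first observation, and the skn-1 RNAi animals, which should be clearly sensitive, look the same. Conditions chosen to reveal daf-2 resistance are often too harsh for the opposite question, so these runs say nothing yet about compensation or whether the expression change matters.

Before growing a full batch, pilot N2 on empty vector and skn-1 RNAi at 0, 1, 2.5, 5 and 7.5 mM, with about 30 worms each. Score hourly for the first four hours, then at 6, 8 and 24. Make fresh arsenite and include a 10 mM well from both the old and new stocks, since your killing is fast enough to justify checking the concentration. Choose a dose at which N2 median survival is roughly 8 to 12 hours or longer and the skn-1 animals die clearly earlier. If they never separate, check the knockdown: mothers raised on effective skn-1 RNAi lay mostly dead eggs.

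Then run the deletion at that dose and one lower, with your usual 70 worms and blind scoring, three times. Raise all the strains being compared on the same bacteria, because HT115 and OP50 can change stress resistance.

If skn-1 separates and the deletion still doesn't, compensation becomes worth pursuing. Measure gst-4 and gcs-1 with and without about an hour of sublethal arsenite. Assuming your preps were from unstressed worms, the mutant may have a low baseline but still induce both genes well enough to survive normally.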